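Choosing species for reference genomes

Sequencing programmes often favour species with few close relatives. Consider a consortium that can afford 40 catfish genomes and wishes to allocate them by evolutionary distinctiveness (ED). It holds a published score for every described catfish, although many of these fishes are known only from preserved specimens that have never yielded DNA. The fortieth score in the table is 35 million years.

Scores for species outside the source phylogeny are often imputed, and must be separated from tree-derived scores before ranking. The latter can remain reliable despite gaps in sampling. The former inherit the errors of their method: expect genus or family averages to be roughly two fifths too large, and shares of relatives' ED to be a third to a half too small. Hybrid rules do better on average but carry no guarantee.

The remedy is to estimate where the missing species belong. Keep the molecular topology, restrict each absent catfish to its genus or family, and generate many complete dated trees. Compute ED = Σ(L/n) from root to tip, where L is branch length and n counts descendant species, and rank the medians. As published findings conflict, measure the local bias as median log(old/new) for each class of score.

Where this is impractical, seek independent evidence. A catfish that split from its closest living relative 45 million years ago clears a cutoff of 35 on its terminal branch alone, whatever its imputed score. Cases without evidence remain unresolved.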